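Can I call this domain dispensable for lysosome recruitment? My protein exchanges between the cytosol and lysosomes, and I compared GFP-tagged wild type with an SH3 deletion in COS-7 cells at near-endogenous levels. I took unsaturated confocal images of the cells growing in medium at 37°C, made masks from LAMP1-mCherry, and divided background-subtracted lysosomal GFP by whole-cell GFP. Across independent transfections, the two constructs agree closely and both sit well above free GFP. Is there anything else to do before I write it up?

Yes, you can call it dispensable for recruitment under these conditions, and you can write it up now.

The time to doubt a normal-looking mutant of a cycling protein is when the cells have been fixed and permeabilized. Soluble protein can wash out and make a small bound remnant look like full targeting, or real localization can disappear. Labs report mixed experiences, so anyone relying on processed samples should check each construct against live images.

Your cells were growing in medium when you imaged them. The cytosolic pool was therefore present and counted in your denominator, and a substantial recruitment defect would have lowered the ratio.

Plot the per-cell values, mark the mean for each transfection, and report the difference from wild type with a confidence interval, treating transfections as the replicates. Show free GFP alongside so that readers can see how much signal comes from cytosol overlapping the masks. Keep the claim to localization, since the SH3 domain could still matter for what the protein does once it arrives.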